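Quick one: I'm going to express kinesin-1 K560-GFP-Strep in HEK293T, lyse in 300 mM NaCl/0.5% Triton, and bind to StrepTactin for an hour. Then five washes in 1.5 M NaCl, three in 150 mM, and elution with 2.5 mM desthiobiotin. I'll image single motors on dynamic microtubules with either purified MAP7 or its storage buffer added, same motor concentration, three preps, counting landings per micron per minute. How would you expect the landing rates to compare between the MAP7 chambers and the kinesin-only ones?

Let's start with what we count, which is a GFP spot appearing on a microtubule. Its frequency depends on the concentration of active motors and how often an encounter becomes a visible binding event. MAP7 coats the lattice and binds the kinesin-1 stalk, in a region K560 retains, so it gives the motor an extra way to be captured. If that recruitment were absent, we would see similar rates in both chambers, or fewer landings on a crowded lattice.

Could we hide the effect by bringing MAP7 along from the HEK293T cells? They do express MAP7 family proteins, and these can associate with kinesin. To erase the contrast, though, they would have to remain on a large share of our motors. The motor is overexpressed, the interaction is reversible and fairly weak, and we wash five times in 1.5 M NaCl, which should strip such partners while the Strep tag holds. We then dilute to single-molecule concentrations, favouring further dissociation and leaving far too little MAP7 to coat the lattice. A trace might lift the baseline slightly, but it is unlikely to mimic added MAP7.

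Could we get extra spots without extra recruitment? MAP7 may lengthen brief visits enough to cross our detection threshold, and dynamic microtubules change length during the movie. We handle length by normalizing to the polymer actually present over time. The threshold effect could inflate the exact ratio somewhat, but it still reflects better engagement of the motor. Storage buffer and motor concentration are already matched, and each prep serves as its own comparison.

So we should expect clearly more landings per micron per minute with MAP7 in all three preps. As a rough estimate, the increase should be severalfold and could reach tenfold or more, depending on MAP7 coverage and ionic strength. The kinesin-only chambers should provide a valid low baseline.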